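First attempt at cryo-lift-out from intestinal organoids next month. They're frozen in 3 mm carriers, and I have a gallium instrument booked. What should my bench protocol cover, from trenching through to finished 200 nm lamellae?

I'd use fluorescence-guided serial lift-out with redeposition welds, which gives several lamellae per extraction. Allow two or three days, and treat these 30 kV settings as starting points.

1. Map the carrier by cryo-fluorescence, using rim marks for correlation. Choose epithelium within about 20 to 30 µm of the surface, avoiding lumen and Matrigel. Trim down to deeper organoids in a cryo-ultramicrotome, because gallium is slow at bulk removal.
2. Load the carrier and a clipped rectangular-mesh copper grid. Keep the stage and needle below about −160 °C. Sputter coat, then add 1 to 2 µm of GIS platinum.
3. Trench at 7 to 15 nA, dropping to 3 nA near the target. Aim for a block roughly 20 µm across, 25 µm deep and slightly longer than the gap between grid bars.
4. Undercut and clean the sides at 1 to 3 nA, leaving one bridge. Check from two angles, since redeposition can reseal cuts.
5. Attach the needle through a small copper adapter, using single-pass cuts on the copper at 300 pA. Sever the bridge at 0.5 to 1 nA and lift slowly.
6. Trim to fit between the bars, weld both sides, and cut off a 3 to 5 µm section at 0.5 to 1 nA. Repeat along the grid.
7. To limit curtaining, first cap the section tops with GIS platinum for about 20 seconds, since polishing through a bare top can leave grooves even at low current. With the grid perpendicular to the ion beam, polish each leading face at 1 nA, then return to the milling angle and coat the faces for about 60 seconds. Results with the top cap vary between labs, so compare trial sections with and without it.
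8. Thin a 10 to 15 µm wide window, using 1 nA down to 3 µm, 300 pA to 1.2 µm, 100 pA to 500 nm, and 30 to 50 pA to 200 nm. About 0.5° of overtilt evens out the thickness.
9. Do all final polishing in the last hour to limit ice growth, and load with the milling direction perpendicular to the TEM tilt axis.

A half-moon grid is simpler if you only need a few sections, though they're supported on one side only. Either way, rehearse on a spare carrier and check vitrification in the TEM early, as organoids with large lumens often freeze poorly.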